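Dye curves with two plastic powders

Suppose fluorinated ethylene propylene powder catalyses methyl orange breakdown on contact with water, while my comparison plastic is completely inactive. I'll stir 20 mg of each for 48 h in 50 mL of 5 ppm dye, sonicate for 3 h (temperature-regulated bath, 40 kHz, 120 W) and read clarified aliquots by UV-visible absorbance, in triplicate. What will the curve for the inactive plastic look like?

It should be nearly flat, with the fraction of dye remaining staying close to 1 through the stirring and perhaps sagging slightly during sonication. The peak near 464 nm will keep its shape and most of its height.

Could the ultrasound destroy the dye by itself? Cavitation does make hydroxyl radicals, but a 40 kHz bath is an inefficient source. Its 120 W is spread through the whole tank, and only a small part reaches your flask. Most of the radicals recombine in or near the collapsing bubbles, while methyl orange, being charged and nonvolatile, stays in the bulk water. As a rough estimate, expect a loss of a few percent over three hours, perhaps around ten in a strongly cavitating spot. Stirring alone should do essentially nothing, and the regulated bath prevents heating.

Both powders get the same ultrasound, so this small background is shared. The fluorinated ethylene propylene curve should fall clearly below the inactive plastic's nearly level line, and the gap between them measures its catalytic effect.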